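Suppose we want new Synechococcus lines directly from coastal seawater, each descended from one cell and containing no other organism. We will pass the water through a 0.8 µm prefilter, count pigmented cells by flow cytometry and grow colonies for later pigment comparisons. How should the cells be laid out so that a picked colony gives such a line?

A pick contains the founder's descendants plus any bacteria collected with them. In pour plates it often includes heterotrophs, so we need sparse founders, few contaminants and any helpers kept out of reach.

Mean founders per spot equal concentration times volume: 125 cells/mL × 0.010 mL = 1.25. Distinct colonies at that density are probably clonal. If heterotrophs make up a fraction f of cells, each spot receives 1.25f/(1 − f) of them, or 1.25 at 50% and about 0.14 at 10%. Seawater is usually far richer in heterotrophs, making screening essential.

To separate helpers from picks, lay a 0.2 µm polyethersulfone filter on 0.3% Pro99 agarose containing 1 mM fresh sulfite, 6 mM bicarbonate and 100,000 Henriciella/mL. Spot immediately, dry completely, seal and incubate for four to six weeks. Drying might also stop contaminants swimming, but that is unproven.

Coastal water yields Synechococcus colonies this way, while open-ocean success is unsettled. Pick many, screen with marine broth and flow cytometry, and replate those still contaminated.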